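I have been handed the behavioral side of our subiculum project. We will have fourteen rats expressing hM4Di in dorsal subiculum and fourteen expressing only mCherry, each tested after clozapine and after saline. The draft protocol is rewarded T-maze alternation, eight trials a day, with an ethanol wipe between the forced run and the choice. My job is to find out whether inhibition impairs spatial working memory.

What could a mildly impaired rat still use? Wiping reduces odor, but every scratch and seam stays put. A rat that avoids the arm it just saw and felt could score normally, and I would miss its deficit. Body turns worry me less, since rats use them poorly once picked up.

So I need a rotated condition from the outset, to make all intramaze cues unreliable. I'll get a symmetrical cross maze that turns, surround it with clear landmarks, and block north. After the forced run from south, I'll lift the rat, turn the maze 90° or 180° either way, block the new north arm, and release from south again. Food goes in the room location opposite the sample. Angles must vary unpredictably, because constant 180° turns would teach a return to the same physical arm.

I'll schedule twelve standard sessions and at least four drug-free rotated ones, matching handling and delay at about 10 seconds. Provided controls stay well above chance, I'll test virus by drug in each version. Calling the deficit rotation-specific will also require the three-way interaction with task.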